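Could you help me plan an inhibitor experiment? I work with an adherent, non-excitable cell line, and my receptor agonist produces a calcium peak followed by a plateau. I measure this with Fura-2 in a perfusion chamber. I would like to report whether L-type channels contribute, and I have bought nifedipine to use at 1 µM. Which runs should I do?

Establish whether depolarisation lets calcium in before you open the nifedipine. Perfuse buffer in which about 50 mM NaCl has been replaced by KCl, then give your agonist as a positive control. Responsive cells that ignore potassium probably have no L-type contribution, so turn to calcium removal and add-back to explore store-operated and TRP channels.

If entry occurs, film the blocker's arrival. Collect two minutes of untreated baseline and five to ten minutes in nifedipine, with matched solvent runs. Shield the reservoir and take brief ratio pairs every 5–10 seconds, because ultraviolet light degrades the drug.

Ordinary preincubation would conceal any calcium rise caused by nifedipine itself, which can imitate inhibition by shifting the baseline or emptying stores. How widely this happens in non-excitable cells is poorly known, so your pilot decides.

Should calcium climb, substitute an unrelated blocker and repeat the pilot. Otherwise, add agonist in the drug's continued presence and compare with same-day vehicle, counting coverslips as replicates. A positive answer requires the blocker to reduce potassium-evoked entry too.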